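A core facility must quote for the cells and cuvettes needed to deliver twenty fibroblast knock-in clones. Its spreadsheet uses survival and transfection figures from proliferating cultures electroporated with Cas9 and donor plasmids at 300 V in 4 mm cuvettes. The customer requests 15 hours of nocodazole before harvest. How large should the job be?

**Can the spreadsheet size the job?**

No. Arrest sensitizes fibroblasts, so 300 V may kill most.

**What should replace its figures?**

Pilot arrested cells at 225, 250 and 300 V, expecting 250 to spare most. Divide twenty by the junction-verified clones per cuvette at the best setting.

**Could fewer cuvettes suffice?**

Possibly. Pretreatment adds little, but pulsing untreated cells normally with 70 µg/ml nocodazole in the cuvette may quadruple apparent knock-in. Evidence is narrow and mixed across labs, so check against matched DMSO before quoting.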